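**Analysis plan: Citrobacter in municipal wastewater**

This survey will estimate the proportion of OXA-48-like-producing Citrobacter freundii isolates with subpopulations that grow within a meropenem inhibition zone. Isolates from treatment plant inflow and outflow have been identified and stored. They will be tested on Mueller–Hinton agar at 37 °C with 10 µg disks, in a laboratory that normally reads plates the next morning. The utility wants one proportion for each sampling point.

**Readings.** Zones will be measured, inspected and photographed at 18–20 hours, and the same plates reincubated and inspected at 40 hours total. A next-morning endpoint could understate both proportions because surviving cells may form colonies slowly. Only the first diameters will determine susceptibility categories.

**Controls.** A susceptible strain and disks containing 10 µg meropenem plus 5 µg avibactam will remain throughout. Growth inside the susceptible strain's zone could reflect drug decay and will trigger a repeat. Colonies confined to the meropenem-only zone will suggest dependence on an avibactam-sensitive enzyme. This comparison will not apply to metallo-beta-lactamase coproducers.

**Scoring.** Discrete C. freundii colonies at either inspection will count as positive. Screen-negative status will require a clear zone at 40 hours. Clear plates lacking that inspection will be undetermined and repeated. Isolates without zones will be listed separately as resistant. Each proportion will be positives divided by positives plus screen-negatives, with incubation time stated.

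**Limitations.** Support for this duration is limited and may not extend to environmental Citrobacter. We will check positives by prompt colony and parent MIC testing and population analysis profiling.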